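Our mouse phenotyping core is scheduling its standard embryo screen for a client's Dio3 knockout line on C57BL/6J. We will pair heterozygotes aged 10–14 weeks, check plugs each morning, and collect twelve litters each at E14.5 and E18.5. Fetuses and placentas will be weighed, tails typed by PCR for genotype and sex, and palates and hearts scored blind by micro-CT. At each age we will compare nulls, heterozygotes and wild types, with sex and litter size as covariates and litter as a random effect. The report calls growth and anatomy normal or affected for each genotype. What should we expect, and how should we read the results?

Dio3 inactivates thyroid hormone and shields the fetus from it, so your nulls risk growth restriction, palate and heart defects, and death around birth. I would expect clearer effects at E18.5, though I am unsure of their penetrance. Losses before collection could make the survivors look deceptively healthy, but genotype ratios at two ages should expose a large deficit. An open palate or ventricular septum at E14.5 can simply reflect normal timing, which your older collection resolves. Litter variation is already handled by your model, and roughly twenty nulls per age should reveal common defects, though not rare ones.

What the model cannot estimate is an effect common to every litter. Could this mutation reach a fetus that does not carry it? The enzyme controls a circulating hormone and acts in the uterus and placenta, and all your dams are carriers bearing mixed litters. Wild-type fetuses might therefore have altered growth or anatomy themselves. Whether they do needs measuring, but until then, equal weights would show only that the genotypes resemble each other, and defects in wild types could be mistaken for strain background.

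Schedule matings between wild-type parents from the same colony alongside the intercrosses, matched for age and parity, and collect them at E14.5 and E18.5. At each age, compare their fetuses with the intercross wild types, treating litters as the replicates. Close agreement with a narrow confidence interval would support littermates as the baseline. Otherwise, report both comparisons and judge normality against the offspring of wild-type parents. Note also that the heterozygote result pools two parental origins of an imprinted gene.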